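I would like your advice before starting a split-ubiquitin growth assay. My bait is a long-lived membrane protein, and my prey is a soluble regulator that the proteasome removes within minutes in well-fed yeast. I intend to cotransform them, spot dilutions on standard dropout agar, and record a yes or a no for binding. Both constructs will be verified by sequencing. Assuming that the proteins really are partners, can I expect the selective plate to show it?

The plate could stay blank even if they are partners. That happens with Tco89 and the unstable prey Rts3 in NMY51, probably because the prey is destroyed. That pair does give a signal on agar containing MG-132, DMSO and SDS, which makes this mixture the first thing to try, though it needs checking with your proteins.

I would prepare three versions of both the selective and growth-control SD plates. Leave one plain, give the second 0.5% DMSO and 0.003% SDS, and give the third both additives plus 75 µM MG-132. Spot your pair and control preys, including a nonbinder, on all of them. Read them after three days at 30°C and blot for both fusions.

If only the full mixture gives specific growth and the prey accumulates, masking by degradation is supported. If DMSO and SDS suffice, look to those additives. If the nonbinder grows under selection, you have background. If the prey fails to accumulate, growth suggests some other drug action, while no growth leaves the question open. Hold off recording a no until you have done this retest.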